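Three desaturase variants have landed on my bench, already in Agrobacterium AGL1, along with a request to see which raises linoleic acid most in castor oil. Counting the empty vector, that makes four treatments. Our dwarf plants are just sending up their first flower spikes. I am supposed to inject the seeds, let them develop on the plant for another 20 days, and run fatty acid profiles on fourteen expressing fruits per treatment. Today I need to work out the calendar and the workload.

Inject at about 40 days after pollination, and start with enough fruits to absorb a 50–60% loss. Those two decisions matter more than anything else I'll do.

Going in at 20–30 days appeals to me because the enzymes would be present from the start of oil filling. However, hardly any seeds treated that young survive another 20 days, even if many look fine at first. Day 50 would spare more fruits but leave the enzymes little to work on. Day 40 gives me tolerable survival while oil synthesis is at full speed.

The number to inject is my target divided by both the survival fraction and the share of survivors that express. Taking 0.4 for survival and provisionally 0.7 for expression, I get 14 ÷ 0.28 = 50 per treatment, or 200 altogether.

First I'll date-tag the flowers as they are pollinated. Near day 40 I'll cut a few spares to check for well-formed, oily endosperm with no drying, since our cultivar and temperature could shift things. If the stage is unclear, I'll test days 35, 40 and 45, follow each to harvest, and adopt the youngest that supplies enough expressing fruits.

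For injection day, I'll grow the cultures to an optical density of 0.2, spin them down, and take them up in the same volume of MS medium containing 30 g/L sucrose and 100 µM acetosyringone. Leaving each fruit attached, I'll push a 0.33 mm needle through its wall into the endosperm, prick a second hole in the seed as a vent, and deliver roughly 300 µL. My loss allowance already assumes these precautions. The settings are workable but unoptimized, and the timing evidence is thin.

I'll tally abortions every few days, collect survivors on day 20, verify expression, and compare profiles with the age-matched empty-vector fruits. Older oil will mute the differences. Before naming a winner, I'll check whether any variant lost more fruits, which could bias its profile.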